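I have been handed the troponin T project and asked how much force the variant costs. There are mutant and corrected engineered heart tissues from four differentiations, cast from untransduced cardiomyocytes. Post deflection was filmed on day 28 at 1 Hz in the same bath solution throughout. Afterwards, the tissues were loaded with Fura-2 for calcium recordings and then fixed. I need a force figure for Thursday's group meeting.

I will calculate 1 − (mean mutant force / mean corrected force), with a confidence interval that accounts for differentiation batch. Could the calcium measurement have changed that answer? It could if the tissues had spent weeks expressing a sensor such as GCaMP, which binds Ca²⁺ and can relieve disease in mutants while weakening controls. These cells were untransduced, though, and met the dye only after their force had been recorded. My films already show sensor-free tissues, so I can report the deficit as the variant's cost in this model.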